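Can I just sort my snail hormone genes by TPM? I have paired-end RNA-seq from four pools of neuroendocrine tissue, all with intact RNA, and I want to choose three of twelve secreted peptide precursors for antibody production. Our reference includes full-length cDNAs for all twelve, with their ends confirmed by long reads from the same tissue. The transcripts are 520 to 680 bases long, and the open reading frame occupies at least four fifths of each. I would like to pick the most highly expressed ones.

Most people would start by sorting on whole-transcript TPM, and for your genes that is the right choice.

That ranking can mislead when a peptide's coding sequence is a small part of its transcript and a long 3′ untranslated region (UTR) is covered much more deeply. The TPM then mostly reflects UTR reads, so a scarce peptide can look dominant. In that situation you would rank on depth over the coding sequence.

Your reading frames, however, fill at least four fifths of each transcript, and you have confirmed the ends in the tissue you sequenced. There is no long UTR in which those extra reads could collect. Measuring the whole transcript already comes close to measuring its coding region, so you can proceed normally.

1. Quantify each pool with a standard tool such as Salmon or kallisto. Use the complete transcriptome, and remove any redundant predicted copies of your twelve cDNAs so that reads are not divided between duplicates.
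2. Look over the mapping rates and the agreement between pools. A poor dissection or a failed library should be dealt with before you average anything.
3. Add up the isoform TPMs for each gene. If two precursors are too similar for the reads to separate, report them together. An antibody may have trouble telling them apart as well.
4. Average each gene's TPM over the four pools and sort from highest to lowest. Keep the individual values alongside, so you can see whether one pool drives a high mean.
5. Take the top three. If third and fourth place keep swapping between pools, treat them as tied and choose whichever offers the better epitope.

Describe the result as a ranking of precursor expression. Translation, processing and stability also affect how much mature hormone is present, and you would need a direct measurement, such as mass spectrometry, to establish that.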